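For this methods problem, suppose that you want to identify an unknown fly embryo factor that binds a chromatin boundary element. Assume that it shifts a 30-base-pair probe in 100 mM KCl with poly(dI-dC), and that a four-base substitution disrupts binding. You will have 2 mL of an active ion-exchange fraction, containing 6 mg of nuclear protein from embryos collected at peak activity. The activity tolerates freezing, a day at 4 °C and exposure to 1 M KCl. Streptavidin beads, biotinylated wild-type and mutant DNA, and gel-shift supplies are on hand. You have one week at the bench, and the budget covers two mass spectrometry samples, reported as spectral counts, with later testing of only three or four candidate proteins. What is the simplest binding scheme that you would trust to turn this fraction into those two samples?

Our obvious move is to split the fraction, do one pull-down each on wild-type and mutant DNA, and compare. Would the factor then rank among our top three or four? We have 6 mg of protein, of which it is probably a tiny part. Abundant proteins that bind any DNA, DNA ends or beads could dominate both samples, leaving our factor with a few spectra, indistinguishable from chance differences without replicates. The mutant control identifies background, but it doesn't remove it.

Adding more beads could make matters worse, because once we have captured the factor, extra DNA mostly collects contaminants. Poly(dI-dC) helps, and we know binding tolerates it, but too much could compete away the factor. Preclearing on mutant beads also helps, though abundant binders may saturate them.

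Binding a second time is more promising, since the factor is selected again against fresh competitor with most of its rivals gone. Would it survive? It tolerates 1 M KCl and a day in the cold, so salt elution and rebinding should work. We might lose material or separate a necessary partner, but a gel shift would reveal that before we pay for anything.

So we should run two successive rounds in each of two matched arms. We give 1 mL to a small amount of wild-type beads and 1 mL to mutant beads, bind at 100 mM KCl with poly(dI-dC), wash, and elute in a small volume of 1 M KCl. We dilute tenfold with salt-free buffer, since 1000/10 = 100 mM, add fresh competitor, and repeat on fresh beads of the same type. The second eluates are our two samples.

Before submitting them, we check by gel shift, at matched salt, that activity is well recovered from the wild-type arm only. We also freeze the flow-throughs in case capture was poor. We can be fairly confident of strong enrichment, and moderately confident that the factor, possibly as several subunits, will reach our shortlist.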